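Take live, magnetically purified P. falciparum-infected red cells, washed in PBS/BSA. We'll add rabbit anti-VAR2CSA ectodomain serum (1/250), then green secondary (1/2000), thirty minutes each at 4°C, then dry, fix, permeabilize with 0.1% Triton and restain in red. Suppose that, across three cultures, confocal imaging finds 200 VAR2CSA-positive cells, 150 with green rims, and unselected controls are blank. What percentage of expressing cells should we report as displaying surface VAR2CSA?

Let's imagine our percentage turns out wrong even though the unselected controls were blank. Those cells largely lack VAR2CSA, so they test specificity but cannot tell us whether antibody reached an internal pool in expressing cells.

Could we have had leakage during live staining? Both primary and secondary antibodies would have to cross the red cell membrane. The parasite's permeability pathways admit small solutes and exclude IgG, while 4°C suppresses active uptake. A few fragile schizonts might leak, but we would expect green around the parasite or in Maurer's clefts, unlike a clean rim. Even ten false rims would only move us from 75% to 70%, and widespread damage is unlikely with this gentle handling. Drying and Triton come after green labelling, so they open the cells only for the red stain.

Next we check the denominator. The red secondary can also recognise rabbit antibody already on the surface, so red does not necessarily mean internal. That does no harm when we simply count each expressing cell once. The magnet does select pigmented trophozoites and schizonts, leaving behind rings that may not yet have exported their protein, so it defines which population we are describing.

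We should report 150 out of 200, or 75%, of VAR2CSA-positive, magnetically enriched mature infected cells as displaying detectable surface VAR2CSA, alongside the three culture values. The other 25% express the protein without detectable surface labelling.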